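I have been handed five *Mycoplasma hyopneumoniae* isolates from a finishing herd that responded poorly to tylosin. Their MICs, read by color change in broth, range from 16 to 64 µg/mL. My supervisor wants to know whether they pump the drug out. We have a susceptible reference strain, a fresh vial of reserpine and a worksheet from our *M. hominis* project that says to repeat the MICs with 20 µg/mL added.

A quick run from that worksheet could report efflux where there is none. Reserpine at 20 µg/mL inhibits *M. hyopneumoniae* by itself. Slower cultures make acid later, so I could credit tylosin for wells that are merely lagging. I can't correct for that afterward, because the size of the error is unknown, and I can't assume 10 µg/mL is harmless.

I'll use 5 µg/mL, which can spare growth and still lower a macrolide MIC several hundredfold. That dose rests on one laboratory lineage, so my isolates need checking. I'll incubate about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL, matching solvent and omitting tylosin. The highest dose that turns color with the control, at around 48 hours, is my candidate. If 5 lags, I'll go lower. Daily colony counts through 96 hours should then overlap the control's.

Every isolate gets reserpine-only and solvent-only wells. I'll divide the MIC without reserpine by the MIC with it, treating a repeatable ratio of at least four as support for efflux. I also need 23S rRNA domain V sequences, since target mutants may barely shift.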